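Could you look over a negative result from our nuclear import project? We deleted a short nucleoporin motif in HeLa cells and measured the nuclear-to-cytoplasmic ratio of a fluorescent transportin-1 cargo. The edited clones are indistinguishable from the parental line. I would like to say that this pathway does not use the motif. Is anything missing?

You need a condition in which transportin-1 is scarce, because an ample pool can cover for inefficient cycling. Titrate a partial knockdown, keeping parental import normal, and match the remaining protein across lines by immunoblot. Find the depth empirically, as this reasoning is borrowed from yeast peroxisomes. Reimage your cargo alongside one that uses another carrier. A selective drop in the edited clones means that the motif matters when transportin is limiting. Also stain for transportin itself in untreated cells, where buildup at pores or in nuclei would suggest impaired return.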